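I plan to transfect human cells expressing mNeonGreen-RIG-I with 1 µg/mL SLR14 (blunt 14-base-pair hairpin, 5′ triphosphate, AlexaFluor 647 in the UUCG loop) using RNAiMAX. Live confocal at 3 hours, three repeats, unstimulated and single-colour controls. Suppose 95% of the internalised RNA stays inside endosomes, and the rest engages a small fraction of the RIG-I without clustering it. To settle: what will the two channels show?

The 647 channel will show bright cytoplasmic puncta, while the green channel will show diffuse cytoplasmic RIG-I, distributed much as in unstimulated cells. The merge will show little or no enrichment of RIG-I at the RNA spots.

The puncta are endosomes, which concentrate 95% of the internalised RNA in a small volume. RIG-I is cytosolic and cannot reach RNA behind an endosomal membrane. The escaped 5% spreads through a much larger volume, so it will be a faint haze at most, and probably near background at settings that keep the puncta unsaturated.

Could the dye prevent normal recognition and make the green channel misleadingly uneventful? It would have to obstruct the binding site, but RIG-I caps the blunt, triphosphorylated end and covers roughly ten base pairs. The dye sits in the loop at the opposite end of the 14-base-pair stem, so interference is unlikely and would not be needed to explain this picture.

Each hairpin offers one such end and accommodates essentially one RIG-I, with no room for a filament. Without clustering, bound receptors are no brighter than free ones, and this small fraction will blend into the unbound pool. The single-colour controls will set the bleed-through baseline for any apparent overlap.

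The expected image in all three repeats is far-red dots on an even green cytoplasm, which is fully compatible with RIG-I being activated.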